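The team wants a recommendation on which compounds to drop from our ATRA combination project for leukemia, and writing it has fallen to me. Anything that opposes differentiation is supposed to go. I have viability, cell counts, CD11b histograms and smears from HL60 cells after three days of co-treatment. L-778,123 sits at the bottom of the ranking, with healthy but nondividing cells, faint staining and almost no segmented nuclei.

I can't drop it on this ranking. With L-778,123 continuously present, HL60 cells can run the granulocytic program yet stay unsegmented and display little CD11b, the latter probably through disrupted prenylation-dependent trafficking. The halted growth doesn't argue for keeping it either, since the drug does that alone.

My recommendation will hinge on Day 3 ITGAM, ITGB2 and JAML transcripts in untreated, drug-only, ATRA-vehicle and combination cultures. I'll calculate 2^(−ΔΔCt) relative to untreated cells, after checking the reference gene's stability. Alongside, I'll give 5 µM ATRA with drug or vehicle for 24 hours, wash everything out, and test surface markers and burst on Day 3. Persistently round nuclei won't count against it.

Strong, ATRA-like induction over both baselines, backed by function after washout, keeps it on the list. Failed induction in living cells removes it. Borderline values need independent repeats.

The memo should still flag that continuous exposure impairs burst, and that behavior in one cell line may not carry over to patients. I'll also check mRNA for other low scorers that might disturb trafficking.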